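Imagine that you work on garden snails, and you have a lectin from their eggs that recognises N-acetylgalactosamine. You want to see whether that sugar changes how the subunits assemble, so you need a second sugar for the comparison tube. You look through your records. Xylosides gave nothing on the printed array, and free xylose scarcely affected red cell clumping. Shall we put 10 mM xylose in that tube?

Ask first what those experiments could see. The array held xylose by its anomeric carbon, so any pocket that swallows that end was out of reach. The clumping test asked only whether xylose displaces red cells. Now picture a separate pocket that takes free xylose, anomeric hydroxyl first. Both tests come back negative, yet xylose might bind as well as your main ligand. We don't know how often that happens, so you measure it.

Use isothermal titration calorimetry on the known ligand, xylose and several alternatives. Start with 50 µM protein and twenty 2 µL injections of 20–50 mM sugar in matched buffer, aiming to finish severalfold above the dissociation constant, Kd. Subtract the heat of injecting sugar into buffer. If a trace is flat, try another temperature, because binding can give little heat.

Then calculate occupancy, which is concentration divided by the sum of concentration and Kd. With a Kd of 1 mM, your comparison sugar would fill nine sites in ten. Pick one that leaves them nearly empty.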